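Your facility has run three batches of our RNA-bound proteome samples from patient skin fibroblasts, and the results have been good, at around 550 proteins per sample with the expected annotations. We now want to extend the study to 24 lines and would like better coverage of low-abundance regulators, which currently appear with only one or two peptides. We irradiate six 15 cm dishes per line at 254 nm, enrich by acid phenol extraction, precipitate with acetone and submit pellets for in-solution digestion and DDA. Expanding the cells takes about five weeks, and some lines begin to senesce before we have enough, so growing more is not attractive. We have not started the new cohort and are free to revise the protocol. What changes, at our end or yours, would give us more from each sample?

I would pilot mild formaldehyde in place of UV, switch from DDA to DIA and reduce losses during preparation, since none needs more cells.

UV crosslinks only a small fraction of each protein, so formaldehyde can recover much more. Fix in 0.1% formaldehyde in PBS for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. It can also capture indirect partners, so confirm key hits with UV, and keep UV if direct contact is your question.

DIA usually gives more peptides per protein and fewer missing values, which matters for weak regulators across 24 lines. We can test it first on any leftover digests.

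I would drop the final acetone precipitation, because small pellets are easily lost and redissolve poorly. We would instead use SP3 bead cleanup and on-bead Lys-C and trypsin digestion, after checking recovery from your phenol-containing fraction. If that proves awkward, methanol precipitation followed by solubilisation in 5% SDS and S-Trap digestion is a good alternative. Use low-bind tubes throughout.

If you do not already, use three rounds of phase separation, heat the resuspended interphase at 95 °C for 20 minutes, cool, digest thoroughly with RNase and collect the released protein from a final organic phase. This leaves behind much of the glycoprotein background. For UV, irradiate on ice with the lids off and the PBS drained, and compare about 200, 400 and 800 mJ/cm². Labelling overnight with 100 µM 4-thiouridine and irradiating at 365 nm helps some proteins, but I would keep it in reserve because incorporation may vary with growth rate between your lines.

Formaldehyde's gain and purity in fibroblasts are uncertain, so first use one robust line to compare both crosslinkers in triplicate, with uncrosslinked and no-RNase controls, including a three-dish version. Blot for RNase-dependent recovery of hnRNP C and exclusion of histone H3 and actin, then judge by enriched proteins with at least two peptides and by reproducibility. If three dishes suffice, you save a population doubling. Should key regulators remain marginal, we can target them by PRM, or use TMT with high-pH fractionation for broader depth.

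For the cohort, use one crosslinker, match passage and confluence, balance patients and controls across batches, and include a pooled reference. Save a few percent of each lysate for a total proteome, so that we can distinguish altered binding from altered abundance.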